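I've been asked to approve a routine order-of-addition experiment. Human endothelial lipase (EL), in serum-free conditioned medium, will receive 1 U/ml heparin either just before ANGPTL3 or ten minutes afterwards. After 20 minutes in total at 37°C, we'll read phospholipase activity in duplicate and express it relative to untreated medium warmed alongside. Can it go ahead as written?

One reference is serving for mixtures that age under different conditions. Unstable material keeps changing until it is measured, at a pace that its surroundings can alter. Chemists meet this when a normally sturdy trifluoromethyl group becomes a carboxylic acid during weeks of crystallisation in wet solvent, so that they analyse something other than what they put in.

What I put in is active EL, whose half-life at 37°C is about 25 minutes. This heparin dose blocks ANGPTL3 but also brings that down to about 15, for reasons unknown. Even perfectly protected enzyme would read about 30% below my reference, and I would conclude that early heparin lets some inhibition through.

So it isn't ready. Each schedule needs a partner without ANGPTL3 that receives heparin at the same moment, and I want an ANGPTL3-only tube to show that the inhibitor works. The half-lives are too thinly supported to use as corrections. I'll calculate inhibition as 1 − (sample activity / partner activity), with both taken at 20 minutes.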